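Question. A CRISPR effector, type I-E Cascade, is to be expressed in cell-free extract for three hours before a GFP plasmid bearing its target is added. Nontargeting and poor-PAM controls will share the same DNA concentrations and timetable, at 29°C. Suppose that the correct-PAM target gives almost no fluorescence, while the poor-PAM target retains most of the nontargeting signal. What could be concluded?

Model answer. Exhausted extract cannot explain the dark wells, because equally old control reactions still make GFP.

The effector is made before its target arrives, and such staging can alter apparent activity differently for different proteins. With type III-A Csm, pre-expression can wipe out repression by an active complex. The reason is unknown, but it is why Csm screens should begin with all plasmids together. They should also include early transcript targets, since late ones may show nothing.

This effector, however, is type I-E Cascade, which blocks transcription by remaining bound to DNA and is known to repress more strongly after pre-expression. The poor-PAM control that this format calls for is already present, and a modest fall in its signal is expected.

The ordinary reading therefore holds. The complex would be active in extract, repressing in a guide-dependent and PAM-sensitive way, and the three-hour schedule needs no change.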